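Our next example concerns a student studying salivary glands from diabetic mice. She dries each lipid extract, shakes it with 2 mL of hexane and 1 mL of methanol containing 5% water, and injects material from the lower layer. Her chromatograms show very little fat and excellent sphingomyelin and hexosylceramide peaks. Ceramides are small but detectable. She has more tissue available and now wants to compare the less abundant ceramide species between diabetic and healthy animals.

A lipid chemist would stop at that 5% water. It leaves sphingomyelin and hexosylceramides in methanol, so everything looks healthy, yet it cuts ceramide signal by more than half compared with dry methanol. Choosing shorter ceramides offers no evident escape, because the whole class is affected.

She should drop to 2% water, carefully measured. The penalty is then around a quarter, and most triglycerides and cholesteryl esters still leave. With no water, noticeable fat remains.

Have her add standards for each class, including deuterated ceramide, before extracting about 3 mg of tissue. Standards fix the arithmetic but cannot restore sensitivity. She keeps her solvent volumes, vortexes for 30 seconds three times, and spins for five minutes. She then dries the methanol under nitrogen at 30°C and reconstitutes it more concentrated than crude extract would allow.

Evidence across tissues is thin, so she should first try triplicate pooled samples at 0%, 2% and 5% water. Measuring both layers will show her the least water that removes enough fat, and whether her standards track the native lipids.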